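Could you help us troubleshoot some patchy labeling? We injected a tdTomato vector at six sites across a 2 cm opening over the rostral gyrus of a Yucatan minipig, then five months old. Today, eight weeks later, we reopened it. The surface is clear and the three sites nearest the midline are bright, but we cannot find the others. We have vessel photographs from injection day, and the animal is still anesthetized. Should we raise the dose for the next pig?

In young Yucatans, skull remodeling can put the lateral cortex of such an opening under bone within a month or a few, while medial cortex stays in view. Your missing sites may therefore be expressing well. Match your photographs to the surface, trace each site's vessels to the lateral rim, and remove bone there. Resecure any protective disk and check fluorescence before changing the dose. Next time, inject in the midline half, spacing sites front to back and avoiding the sagittal sinus and its veins. The shift is unmeasured, so note how far under the rim each site lies.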